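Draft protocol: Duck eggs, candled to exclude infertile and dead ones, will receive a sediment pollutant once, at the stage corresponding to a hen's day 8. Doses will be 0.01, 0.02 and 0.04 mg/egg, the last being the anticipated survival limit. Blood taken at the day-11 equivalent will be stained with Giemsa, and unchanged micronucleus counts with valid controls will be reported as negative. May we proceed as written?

Comments: Uneven fertility often troubles work with duck eggs, but candling removes that concern. The weakness is a very low ceiling imposed by lethality. Where killing sets in ahead of the response being sought, an active substance and an inactive one leave similar survivors. Your ducks may never live through a dose that yields micronuclei, and the pollutant would be wrongly dismissed.

In hen's eggs, this is a recognised risk when day-8 toxicity is strong below 1 mg/egg. Benzo[a]pyrene escapes detection then, but is positive on day 9, when about tenfold more is tolerated. That change is unexplained and needs checking in ducks. Add these steps for a negative result.

1. Repeat range-finding at the stage matching a hen's day 9, exceeding 0.4 mg/egg if soluble.
2. Use one application, as serial dosing brings no known improvement in hens.
3. If tolerance is no greater, record the outcome as inconclusive.
4. Otherwise, test at least three doses up to the new limit, with both controls.
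5. Keep the original sampling stage, and score 1,000 erythrocytes from each of six viable eggs per group.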